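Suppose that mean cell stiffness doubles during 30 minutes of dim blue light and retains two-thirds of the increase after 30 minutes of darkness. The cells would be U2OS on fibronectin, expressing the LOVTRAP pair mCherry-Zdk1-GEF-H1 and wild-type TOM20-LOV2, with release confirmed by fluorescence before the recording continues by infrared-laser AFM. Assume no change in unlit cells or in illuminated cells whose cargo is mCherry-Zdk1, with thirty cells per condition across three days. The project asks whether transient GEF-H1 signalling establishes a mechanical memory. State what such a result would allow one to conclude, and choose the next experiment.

The unlit cells make drift and repeated probing unlikely explanations for a doubling in stiffness, and the illuminated mCherry-Zdk1 cells do the same for blue-light damage and LOV2 switching. The infrared AFM laser lies well outside LOV2 absorption, so it should not keep the trap open. Thirty cells per condition across three days is reasonable for an effect this large, provided the days agree.

The dark period is harder to read, because memory requires that the input has ended. Wild-type LOV2 returns to its dark state within minutes, but that only makes the trap available again. Unlike the control cargo, GEF-H1 binds microtubules and other partners, which could hold it away from mitochondria long after LOV2 has recovered. Fluorescence confirmed release, but nothing confirmed return. A lingering pool that keeps activating RhoA could sustain two-thirds of the stiffening, especially if the response saturates, and both controls would still be flat.

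The result would therefore show that releasing GEF-H1 causes stiffening that outlasts the light by at least 30 minutes. It would not yet show that stiffening outlasts the free GEF-H1. Inhibiting ROCK or myosin would not settle this, since both continued input and a self-sustaining contractile state could depend on them.

The next experiment should repeat the same light and dark schedule while following mitochondrial and non-mitochondrial mCherry-Zdk1-GEF-H1 in the cells being probed. Excitation near 560 to 590 nm will leave LOV2 unswitched, and each cell's distribution before illumination provides its baseline. If the cargo returns to baseline within minutes while stiffness stays high, that supports a memory downstream of GEF-H1, and its mechanism becomes worth pursuing. If cargo remains outside the trap and stiffness tracks it, incomplete recapture is the simpler reading, and the trap needs to be made reversible for this cargo before memory is claimed.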